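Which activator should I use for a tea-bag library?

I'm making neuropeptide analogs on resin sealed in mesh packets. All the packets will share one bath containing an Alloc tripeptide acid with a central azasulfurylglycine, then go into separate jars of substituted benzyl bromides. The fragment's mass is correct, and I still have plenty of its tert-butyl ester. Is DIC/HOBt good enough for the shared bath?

It is, once you mask the sulfonyl-bound hydrazide NH. Otherwise, activation can split the fragment, leaving most chains with just its first residue.

Treat your ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, 18 hours at room temperature). Purify, remove tert-butyl with TFA, couple and cap. Piperidine then uncovers the nitrogen for benzylation while sparing Alloc.

How much splitting occurs across different peptides is poorly known, so check one packet by cleavage and LC-MS. Truncated chains are Kaiser-negative too.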